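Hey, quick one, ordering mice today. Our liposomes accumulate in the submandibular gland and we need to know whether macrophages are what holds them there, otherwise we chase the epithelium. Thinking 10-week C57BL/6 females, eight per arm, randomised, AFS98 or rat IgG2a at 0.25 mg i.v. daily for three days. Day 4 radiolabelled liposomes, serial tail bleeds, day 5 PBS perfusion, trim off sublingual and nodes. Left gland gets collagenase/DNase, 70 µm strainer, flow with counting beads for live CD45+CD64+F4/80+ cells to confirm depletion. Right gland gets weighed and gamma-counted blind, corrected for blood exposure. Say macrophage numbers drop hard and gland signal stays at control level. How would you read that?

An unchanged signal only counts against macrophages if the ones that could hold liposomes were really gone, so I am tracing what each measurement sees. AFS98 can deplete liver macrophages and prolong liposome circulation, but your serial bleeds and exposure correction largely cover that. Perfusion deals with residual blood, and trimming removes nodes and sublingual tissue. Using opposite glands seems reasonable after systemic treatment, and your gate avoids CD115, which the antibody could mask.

What that gate cannot tell me is which macrophages went. A total mostly follows the dominant population, here the CD11c+CD206− cells around ducts and acini. The gland also has a CD206+CD163+ minority near vessels, and those are the ones I would expect blood-borne liposomes to meet first. Would three days of AFS98 remove them too? Needing CSF1R to develop does not mean an established cell dies after a brief block, and labs get mixed results for this subset. If it survives your regimen, you could see a steep overall drop while the cells holding the label are still there. So I would not take that outcome as excluding macrophages.

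I would order the mice, with two additions. Include CD11c and CD206 in the panel to get absolute counts of each subset, and stain sections from a weighed piece of the left gland for IBA1 and CD163, since digestion may release these cells poorly. Chase the epithelium only if both subsets are depleted and the signal holds. Otherwise, the surviving subset is the next lead.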